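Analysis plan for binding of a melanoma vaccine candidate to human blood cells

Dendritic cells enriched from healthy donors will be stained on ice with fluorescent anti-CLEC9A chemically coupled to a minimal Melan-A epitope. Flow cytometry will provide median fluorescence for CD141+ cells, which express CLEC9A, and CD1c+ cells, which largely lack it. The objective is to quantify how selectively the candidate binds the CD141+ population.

We will not attribute all staining to CLEC9A, because a coupled minimal epitope can itself bind dendritic cells. That evidence concerns one epitope in mice, so we will test ours directly. The candidate and a peptide-matched isotype will be applied below saturation, 15 minutes after unlabelled antibody (100 µg/ml), free unbiotinylated peptide (15 µM), both or neither. Each subset's blocked fraction will be (unblocked − blocked)/(unblocked − background). Staining that resists receptor blockade, together with isotype staining that free peptide removes, will prompt redesign using a longer peptide or genetic antigen fusion.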